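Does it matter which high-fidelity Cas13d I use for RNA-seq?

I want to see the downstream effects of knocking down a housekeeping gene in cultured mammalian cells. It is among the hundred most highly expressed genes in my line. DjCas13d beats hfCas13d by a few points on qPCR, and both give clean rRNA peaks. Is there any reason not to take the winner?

**Best answer:** Yes, your target's abundance favors hfCas13d. Abundant transcripts activate lots of Cas13d, which then cuts other RNAs too. DjCas13d can dysregulate hundreds of genes behind clean rRNA peaks, and non-targeting controls cannot subtract that because they never activate it. hfCas13d usually changes far fewer, which is worth a few points of knockdown. Reports from different labs conflict, so test both with an untargeted fluorescent reporter. Divide targeting by non-targeting signal at 24 to 48 hours, and suspect collateral cutting if the ratio is reproducibly below one.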